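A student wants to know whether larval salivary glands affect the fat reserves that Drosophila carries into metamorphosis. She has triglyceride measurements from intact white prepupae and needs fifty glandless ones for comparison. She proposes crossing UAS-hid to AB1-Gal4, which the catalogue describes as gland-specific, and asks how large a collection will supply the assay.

Question 1. How do glandless samples arise, and will her cross supply them?

Gal4 activates hid, killing cells wherever the driver is expressed. A sample results only if the glands die and the larva lives. AB1, C147, T155 and 34B have all failed to give surviving larvae with hid, presumably through activity in vital organs. She should change drivers before planning numbers.

Question 2. What should she do instead?

She should exploit the constitutive gland activity of GawB-derived hsp70-Gal4, without heat shock. After confirming gland-only reporter expression in each instar, she crosses it to UAS-hid plus UAS-nuclear-GFP. She maintains 25°C, never reaching 30°C, to avoid body-wide induction. She provides fresh, moist yeast paste, about half dry yeast and half water, and verifies gland loss against reporter-only controls.

Question 3. How should she size and match the groups?

She needs at least 50/p hatchlings, with p the lower confidence limit for pupariation in her own pilot, since no rate is established. Controls must eat the same paste because diet affects fat. She should match animals by stage, since ablation might delay development.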